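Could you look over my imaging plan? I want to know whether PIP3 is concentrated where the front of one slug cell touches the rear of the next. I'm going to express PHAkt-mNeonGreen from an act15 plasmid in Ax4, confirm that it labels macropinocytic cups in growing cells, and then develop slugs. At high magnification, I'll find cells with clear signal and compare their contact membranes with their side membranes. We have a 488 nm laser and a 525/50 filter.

Look at whole slugs before you zoom in. This fusion can work well in growing Ax4 yet stay visible in very few slug cells. Those few may localize it correctly, so searching for clear cells could give you convincing pictures from a small, possibly unrepresentative minority. Labs have had different outcomes, which makes your plasmid worth testing before you reclone.

1. Record growing cells and about ten complete slugs without changing laser power, exposure or gain.
2. Subtract the background measured in untransformed cells.
3. Keep the construct if fluorescence persists across the slugs and localizes properly.
4. If it fades, put PHAkt-Achilles in the same vector. Achilles stays bright in slugs and suits your laser and filter. You can test mNeonGreen-PHAkt alongside it, although the benefit of that order is established only for Lifeact.
5. If every version is dim, examine the promoter, plasmid, PH domain and optics.

Then measure the contact-to-side ratios with the version that remains bright and correctly localized. If you have no time for the comparison, use PHAkt-Achilles.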